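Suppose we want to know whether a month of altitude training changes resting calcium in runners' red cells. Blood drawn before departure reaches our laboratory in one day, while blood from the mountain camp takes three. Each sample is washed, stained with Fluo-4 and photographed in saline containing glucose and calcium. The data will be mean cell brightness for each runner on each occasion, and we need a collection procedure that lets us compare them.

Resting fluorescence reflects the balance between calcium entry and ATP-driven extrusion in the assay buffer. The journey therefore matters mainly through the condition in which it leaves the cells.

Write the reading after delay t as F(t) = F(0) × D(t), where D is the storage factor. Our camp-to-home ratio then equals the true ratio multiplied by D(72 h)/D(24 h). We need D to stay near one.

In warm heparin or EDTA, glucose runs down, ATP falls and membranes become leaky. D rises and can imitate a training effect. Chelation barely changes F(0), so retaining plasma calcium gains us little. What should help is reducing fuel demand and increasing supply. Hence we fill citrate-phosphate-dextrose-adenine (CPDA) tubes to volume and send them at 4°C, unfrozen, on both occasions. Because returning calcium can produce an overshoot, we read at a fixed time after the signal levels off.

This argument has thin experimental support, and findings vary among laboratories. Estimate D = F(t)/F(0) yourself at 24, 48 and 72 hours in periodically shaken blood. Allow only delays for which its departure from one is small beside the anticipated training effect.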